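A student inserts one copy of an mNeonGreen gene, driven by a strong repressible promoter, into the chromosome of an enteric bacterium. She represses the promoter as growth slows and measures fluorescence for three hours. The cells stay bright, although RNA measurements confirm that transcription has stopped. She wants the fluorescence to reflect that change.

1. What should she build first?

She should add the ssrA degradation tag ASV to remove leftover protein. Despite its slow reputation, ASV gives the unusually tag-sensitive mNeonGreen a half-life of approximately an hour.

2. Why not choose AAV, the usual compromise on plasmids?

One gene copy supplies far less protein, so AAV can eliminate detectable fluorescence despite strong transcription.

3. Is success guaranteed?

No, findings differ among laboratories. She should compare tagged, untagged and nonfluorescent cells, then halt translation and time the halving of the background-corrected tagged-to-untagged ratio.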